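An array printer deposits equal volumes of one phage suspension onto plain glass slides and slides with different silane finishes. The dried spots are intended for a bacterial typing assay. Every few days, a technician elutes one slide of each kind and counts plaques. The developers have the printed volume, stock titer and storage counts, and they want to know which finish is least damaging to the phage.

A spot of volume V and concentration C delivers CV infectious units. These dry within footprint A, giving density D = CV/A. Wettability sets A, so identical printing produces unequal densities. Because survival rises with D, a finish that beads liquid can look protective through geometry alone. Removing that advantage requires a common D, hence C = DA/V. Measure each footprint, prepare the corresponding concentration, and report the differing doses and drying times. Printed spots are an extrapolation from larger drops, so also print at D/10 to check the dependence.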